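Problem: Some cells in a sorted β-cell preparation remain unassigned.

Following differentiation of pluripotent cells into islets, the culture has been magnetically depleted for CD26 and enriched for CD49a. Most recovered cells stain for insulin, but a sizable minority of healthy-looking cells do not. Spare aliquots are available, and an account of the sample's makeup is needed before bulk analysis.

The usual response is to pair insulin with glucagon or SLC18A1, but neither identifies δ cells. These can be retained during CD49a capture and may account for half or more of the insulin-negative cells. This does not appear to happen in every lab, so check directly.

Stain a sparsely plated aliquot for insulin and somatostatin, adding DAPI. Across several hundred nuclei, report the insulin-only proportion as estimated β purity and the somatostatin-only proportion as δ carryover. Turn to glucagon and SLC18A1 if many cells still lack both signals.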